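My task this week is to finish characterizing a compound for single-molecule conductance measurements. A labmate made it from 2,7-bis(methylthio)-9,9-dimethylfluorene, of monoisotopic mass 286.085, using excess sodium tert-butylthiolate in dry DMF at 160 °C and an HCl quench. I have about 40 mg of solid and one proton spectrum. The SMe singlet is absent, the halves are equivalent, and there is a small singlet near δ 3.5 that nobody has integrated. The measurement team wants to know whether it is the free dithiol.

I will start with where the sulfurs sit. When a biaryl has methylthio groups at 2 and 2′, both ortho to the bond joining the rings, these conditions can remove one sulfur and produce a dibenzothiophene. For such a substrate I would have to count sulfurs before thinking about oxidation state. Fluorene does contain a biphenyl unit, but its 2 and 7 positions are para to that bond. Neither sulfur can bridge the rings, so I can treat this as an ordinary demethylation, with the dithiol as the expected product.

First, I will integrate the spectrum, setting the singlet for the two methyl groups on carbon 9 to six protons. The aromatic region should then total six, and the signal near δ 3.5 should total two. I will also expand the region around δ 2.5 to look for traces of incomplete demethylation.

Second, I will shake the sample with D₂O. Loss of the δ 3.5 signal will support its assignment as SH, and a weak infrared band around 2550 cm⁻¹ would agree.

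Third, I will submit the routine accurate mass sample. The dithiol should be 28.031 lighter than the starting material, giving a neutral mass of 258.054. Material retaining one SMe group would have a neutral mass of 272.069.

Fourth, I will judge whether air has affected the batch. A low SH integral together with extra or broadened aromatic peaks would point to disulfide links between molecules. In that case I will reduce the material with borohydride, acidify carefully, extract with degassed solvent and repeat the spectrum.

If the integrals, exchange and mass agree, I will label the vial as the free dithiol and hand it over under argon, with a note to prepare solutions fresh. Nothing here calls for sulfur analysis or an independently synthesized reference compound.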